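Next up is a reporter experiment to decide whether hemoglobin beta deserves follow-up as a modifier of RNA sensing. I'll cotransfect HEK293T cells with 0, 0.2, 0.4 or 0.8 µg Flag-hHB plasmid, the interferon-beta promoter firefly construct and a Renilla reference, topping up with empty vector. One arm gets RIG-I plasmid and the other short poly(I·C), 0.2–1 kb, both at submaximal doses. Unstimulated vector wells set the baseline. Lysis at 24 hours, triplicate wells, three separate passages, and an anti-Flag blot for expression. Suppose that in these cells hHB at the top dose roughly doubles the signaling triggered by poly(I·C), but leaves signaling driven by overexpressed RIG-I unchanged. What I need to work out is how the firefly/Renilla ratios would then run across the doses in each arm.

I'm checking whether anything here would stop the ratio from following the signaling. Hemoglobin absorbs visible light, so it could dim the two luciferases unequally. But even a rough micromolar of heme-loaded protein in the lysate would absorb only around a percent or less at their emission peaks over a few millimeters, far too little to make or hide a doubling.

Poly(I·C) can also activate PKR and RNase L, lowering reporter expression. Its dose is constant across that arm, though, and submaximal stimulation should give modest effects shared largely by both luciferases. Raw Renilla counts would reveal an exception. I'm taking the poly(I·C) to be transfected, since HEK293T cells respond poorly to it in the medium.

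Finally, hHB expression could compete with the other plasmids, but total DNA is matched, Renilla corrects shared reporter losses, and RIG-I signaling is unchanged by your premise. Submaximal stimulation leaves room for an increase in either arm.

I therefore expect both arms to sit above the unstimulated baseline. Setting each arm's zero-hHB ratio to 1, poly(I·C) should climb to about 2 at 0.8 µg, perhaps through roughly 1.2 and 1.5, although the intermediate shape isn't fixed. The RIG-I arm should stay near 1 at every dose.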